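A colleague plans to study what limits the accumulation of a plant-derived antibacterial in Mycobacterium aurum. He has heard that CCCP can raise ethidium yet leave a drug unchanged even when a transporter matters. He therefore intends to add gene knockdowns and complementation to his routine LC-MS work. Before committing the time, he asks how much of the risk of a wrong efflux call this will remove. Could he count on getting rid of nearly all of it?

He cannot count on that, or on any particular fraction. The genetic approach is workable, but it has not been shown to identify efflux more accurately. It can reveal a protein that CCCP overlooks, as with MAB_2303 and linezolid in M. abscessus. For his organism and compound, that is grounds for checking. Even consistent results will leave direct pumping unproven.

He should begin by dividing one culture and testing ethidium and his compound, with and without CCCP, at the density, medium and duration used for LC-MS. If ethidium does not respond, a lower density or a CCCP titration is the first thing to try. The genetic work then runs as follows.

1. He selects candidates, perhaps by transposon screening, and verifies that their knockdown increases sensitivity.

2. He induces CRISPR interference for 18–24 hours, with uninduced cultures, a non-targeting guide and non-hits from the same family as controls.

3. He treats half of each culture with paraformaldehyde for one hour, at 2% for ethidium or 4% for LC-MS. CCCP should increase ethidium in live cells alone, while a known wall defect should increase it in live and fixed cells. These controls need checking at 4% as well.

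4. He incubates cells at OD600 7.5 with 20 µM compound for four hours, gives two cold washes and performs LC-MS. With both signals normalized to an internal standard, A = pellet signal / (initial medium signal × optical density).

5. He calculates A(depleted) / A(undepleted) for live and fixed cells separately, across biological replicates. An increase only in live cells points toward efflux, although fixation could mask restricted entry. An increase in both points toward leakiness. Calcein AM provides a separate permeability check.

6. He complements with the guide-resistant operon and, in parallel, a similarly expressed, predicted inactive version. He remeasures the compound, since partial recovery of growth need not bring a detectable fall in accumulation.

The addition is his best bet, and he should make it without promising an error rate. He should keep proton-driven candidates and report an unchanged CCCP arm as "no detectable CCCP effect".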